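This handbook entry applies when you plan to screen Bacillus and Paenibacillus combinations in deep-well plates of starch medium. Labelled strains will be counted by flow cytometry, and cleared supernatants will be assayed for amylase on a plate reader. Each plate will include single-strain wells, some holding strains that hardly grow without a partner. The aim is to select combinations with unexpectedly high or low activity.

The usual calculation multiplies single-strain activity per cell by mixed-well counts, but activity in most of these species plateaus with density, so it produces false hits. My own suspicion is that sugars released from starch turn down amylase expression.

1. Add the members' single-strain rates without weighting. Expect severalfold less error than with per-cell scaling, and good predictions for Bacillus strains that grow independently.
2. Mark wells in which a poor grower is rescued. The sum underestimates these, while per-cell scaling can be hundreds of times further off.
3. If you need the effect of growth, measure each strain alone across densities and fit V(n) = un/(K + n), where n is density, u the plateau and K the half-saturation density. Report the change in the summed curves between single-strain and mixed-well densities separately from observed minus predicted activity, since they can offset each other.
4. Judge marked wells by their directly measured activity, since the curves overestimate them. Select the other wells for follow-up when they depart reproducibly from the unweighted sum.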